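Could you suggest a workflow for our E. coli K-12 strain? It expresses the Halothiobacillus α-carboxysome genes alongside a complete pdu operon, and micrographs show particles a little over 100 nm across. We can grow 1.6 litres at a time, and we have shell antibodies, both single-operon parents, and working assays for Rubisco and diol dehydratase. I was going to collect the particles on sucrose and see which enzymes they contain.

Divide the culture into two 800 mL portions before lysis and run both standard purifications unchanged. Your gradient alone could miss the Pdu population, because similar size and shared shell proteins do not ensure recovery together. The cause is unknown, so don't blend the protocols.

Take one portion through the carboxysome procedure.
1. Wash in TEMB (10 mM Tris-HCl pH 8.0, 1 mM EDTA, 10 mM MgCl₂, 20 mM NaHCO₃).
2. Resuspend in TEMB with 10% CelLytic B and protease inhibitors. Sonicate twelve times for 30 seconds, resting 30 seconds between bursts.
3. Clarify at 12,000 × g for 10 minutes. Pellet at 47,000 × g, trying 30 minutes.
4. Resuspend in TEMB and centrifuge through 10–50% sucrose at 105,000 × g for 30 minutes. Immunoblot the fractions, expecting particles near 40%.

Take the other through the Pdu procedure.
1. Wash twice in 50 mM Tris-HCl pH 8.0, 500 mM KCl, 12.5 mM MgCl₂ and 1.5% 1,2-propanediol.
2. Mix that buffer 2:3 with B-PER II. Resuspend in 50 mL containing 50 mg lysozyme, 4 mg DNase I, 5 mM mercaptoethanol and protease inhibitors. Shake gently for 50 minutes at room temperature.
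3. Clarify at 12,000 × g for 10 minutes. Pellet at 20,000 × g for 20 minutes.
4. Wash with the buffer-detergent mixture. Resuspend in 0.4 mL of 50 mM Tris-HCl pH 8.0, 50 mM KCl, 5 mM MgCl₂ and 1% propanediol. Clear with three one-minute spins at 12,000 × g.

Now assay both enzymes in both preparations, blot each for both shell families, and check integrity by electron microscopy. Selectivity needs verifying in E. coli, so put both parents through both procedures. Activities may fall below the parents' values, perhaps by half for dehydratase. Search the lysate and discarded fractions before calling any enzyme unencapsulated. Finally, image both cargoes in intact cells in two colours, since purification cannot exclude particles holding both.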